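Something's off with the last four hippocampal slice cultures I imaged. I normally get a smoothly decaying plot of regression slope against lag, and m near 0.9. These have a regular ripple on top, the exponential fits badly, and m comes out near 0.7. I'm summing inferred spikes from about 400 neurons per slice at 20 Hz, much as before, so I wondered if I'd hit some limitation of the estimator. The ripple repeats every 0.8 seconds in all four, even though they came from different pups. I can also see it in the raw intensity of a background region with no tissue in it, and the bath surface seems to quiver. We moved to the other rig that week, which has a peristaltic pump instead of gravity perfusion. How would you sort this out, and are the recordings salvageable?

It's almost certainly the peristaltic pump. A fixed rhythm in tissue-free background, with a quivering bath, points to flow pulsation, and that periodic signal spoils the exponential fit. Don't trust the 0.7.

Image the bath for a minute each with the pump on, off and at a different speed. The 1.25 Hz peak should vanish and then shift. Switching back to gravity inflow with steady suction is the simplest fix. Otherwise, add an air-filled pulse damper before the chamber and adjust the outflow so it doesn't gulp. If the ripple persists with the flow stopped, check the suction line.

The recordings are probably salvageable if the cells stayed in focus. Register the movies, regress the background trace out of each cell's raw fluorescence, and then deconvolve again. If the ripple remains, subtract each cell's average waveform over the pump cycle, about 16 frames, taking the phase from the background. Avoid a broad notch filter, which distorts the autocorrelation you're fitting.

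Accept the result if the ripple is gone and the exponential fits well, whether or not m returns to 0.9. As a check, add a similar ripple to an old clean recording and confirm that your correction recovers its m. If cells move in and out of focus with each pulse, I'd reimage for this measurement.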